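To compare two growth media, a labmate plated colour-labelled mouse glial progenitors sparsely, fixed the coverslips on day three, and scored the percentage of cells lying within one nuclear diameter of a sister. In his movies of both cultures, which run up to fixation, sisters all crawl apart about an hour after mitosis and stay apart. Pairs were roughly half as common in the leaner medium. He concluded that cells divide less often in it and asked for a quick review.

His reading is sound. Counts of adjoining sisters become misleading when the time spent together changes between the samples being compared. That happens in maturing mouse cortex, where astrocytes separate less just as they divide less, so pairs remain common after proliferation has nearly finished.

Here the movies show that sisters part after about an hour in both media, right up to the time of fixation. Old pairs therefore cannot accumulate, and each division contributes a pair for the same short period in either condition. The paired fraction reflects divisions during approximately the last hour.

He should continue with the analysis as planned. For each coverslip, he can calculate 100 × cells in sister pairs / labelled cells scored, average the coverslips from each independent culture, and compare the media using cultures as replicates. He should report the ratio with its uncertainty. With pair lifetimes equal, half the paired fraction supports roughly half the division rate in the leaner medium on day three.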